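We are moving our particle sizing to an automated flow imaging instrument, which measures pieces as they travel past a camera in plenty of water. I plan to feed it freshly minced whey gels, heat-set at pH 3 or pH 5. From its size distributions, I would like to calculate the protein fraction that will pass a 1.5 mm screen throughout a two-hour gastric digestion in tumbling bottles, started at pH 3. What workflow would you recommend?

Build a direct passage measurement into the workflow, because your instrument still sees diluted material that has never been digested. With ordinary photographs, that view misleads for 15% whey isolate gel set at pH 3 and tumbled at 20 rpm. It looks mostly small enough, yet around a fifth of its nitrogen stays on the screen at 30 to 90 minutes. Similarly sized pH 5 mince passes entirely. Whether flow imaging does better needs checking.

Screen duplicate bottles at each time, including early ones, as a check at two hours alone would miss that mismatch. Use one small, constant water rinse and weigh aliquots straight away. Subtract the nitrogen of an enzyme-and-fluids blank from the filtrate total, then divide by the nitrogen in the mince loaded.

If this fraction falls below the prediction, try photographing undisturbed digesta in its own fluid, counting each clump as one object. That is not known to predict better, so test it against the screen too.

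Use the instrument alone for conditions and times where it agrees. Elsewhere, publish the screened fraction with your digestion method.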